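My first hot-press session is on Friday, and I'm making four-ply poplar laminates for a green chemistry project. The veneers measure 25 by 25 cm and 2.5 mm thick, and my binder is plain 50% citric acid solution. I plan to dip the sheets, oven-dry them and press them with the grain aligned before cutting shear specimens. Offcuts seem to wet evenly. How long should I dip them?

Skip the dipping, because it puts acid on both sides of every joint, and poplar prepared that way can split badly between plies. You want treated wood pressed against untreated wood.

Spray 8.4 g of solution (134 g/m²) onto one side of three sheets. Mark those sides, dry, and stack them facing up, with your unsprayed sheet as the lid. Use staged pressure at 180 °C, reaching 3 MPa.

Support for this rule is qualitative, and excess acid might be the real culprit. Spare panels with half the dose on each mating face would help you check.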